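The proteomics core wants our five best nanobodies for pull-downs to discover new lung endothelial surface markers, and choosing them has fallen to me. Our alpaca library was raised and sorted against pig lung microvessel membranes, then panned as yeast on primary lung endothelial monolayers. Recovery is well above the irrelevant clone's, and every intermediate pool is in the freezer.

I could easily spend that budget identifying matrix proteins. Both immunogen and monolayer can contain matrix, so its binders may dominate without my control showing it.

Before choosing baits, I'll repeat the panning, starting every round by depleting on decellularized matrix from these same lung cells and passing the unbound yeast to live ones. Collagen alone lacks too many antigens to substitute. I'll measure the fraction of applied yeast recovered from each substrate until cells win by a wide margin. Only clones that individually prefer cells will go to the core.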